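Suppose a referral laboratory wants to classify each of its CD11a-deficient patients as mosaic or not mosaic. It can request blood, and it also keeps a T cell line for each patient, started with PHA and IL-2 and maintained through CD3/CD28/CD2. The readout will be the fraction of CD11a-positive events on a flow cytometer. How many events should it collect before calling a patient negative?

Begin with what reaches the cytometer. Let p be the starting fraction of T cells with a natural reversion, and let R and D be the fold changes in revertant and deficient cell numbers. The fraction after culture is

f = pR / [pR + (1 − p)D].

Thus a mixed sample keeps its composition only when R equals D. Deficient cells proliferate normally with CD3/CD28, whereas revertant memory cells, on anecdotal evidence, fail to with either that stimulus or PHA. If R were 1 and D were 1,000, a starting 3% would become about 0.003%.

Those growth figures are hypothetical. To examine growth yourself, stimulate dye-labeled blood mononuclear cells for five days, then stain CD11a and compare division within each T cell subset. The endpoint is known, however: expanded lines lack detectable surface LFA-1 even from mosaic patients. Counting more events refines f without recovering p.

Omitting culture makes R = D = 1, so f = p. Therefore screen uncultured mononuclear cells for CD11a-positive memory T cells, and call a patient mosaic when direct *ITGAL* sequencing of those cells shows a restored allele or compensating mutation.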